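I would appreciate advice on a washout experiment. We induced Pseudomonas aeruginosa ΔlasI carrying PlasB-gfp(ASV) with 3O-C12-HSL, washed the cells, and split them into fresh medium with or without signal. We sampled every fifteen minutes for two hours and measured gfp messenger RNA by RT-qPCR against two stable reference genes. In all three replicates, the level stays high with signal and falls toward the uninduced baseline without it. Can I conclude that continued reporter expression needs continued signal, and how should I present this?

The natural first move is to plot relative expression against time and compare the two arms, and that is right here.

Washout experiments become misleading when the readout is fluorescence. GFP(ASV) can have a half-life of roughly six hours in P. aeruginosa, so cells may glow long after transcription subsides. You measured RNA, so the protein's lifetime does not enter your result. Your host also keeps chromosomal lasR, so you are not depending on a Plac-lasR cassette, which can be inactive in this species.

Subtract the mean reference Ct from each gfp Ct, then subtract the corresponding time-zero difference to obtain ΔΔCt. If amplification efficiencies are near 100%, plot 2^(−ΔΔCt) for both arms, showing every replicate and the uninduced baseline. Check your no-reverse-transcriptase controls for plasmid DNA as usual.

You can conclude that sustained expression needs signal under these conditions. State the dose, and call it saturating only if a titration has shown a plateau. Labs see differing behavior from these reporters, so recheck the timing if you change strain or medium.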